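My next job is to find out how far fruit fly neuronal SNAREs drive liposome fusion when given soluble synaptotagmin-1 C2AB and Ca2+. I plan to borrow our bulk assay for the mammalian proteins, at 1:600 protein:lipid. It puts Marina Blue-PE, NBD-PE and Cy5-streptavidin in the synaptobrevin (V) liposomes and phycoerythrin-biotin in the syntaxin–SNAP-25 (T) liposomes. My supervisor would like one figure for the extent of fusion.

Above all, I need a second V and T pair with every probe moved to the opposite population. In the standard C2AB assay, that move lowers content mixing and cuts lipid mixing sharply. I don't know whether fly proteins behave likewise, and a single pair could never tell me.

I'll match all four batches for size, protein content and probe loading. Then I'll mix each pair at 0.25 mM lipid per population with 5 µM unlabeled streptavidin outside, following both signals together. To interpret lipid amplitudes, I'll calibrate FRET in both membrane types from 1.5% of each dye down to 0.5%.

Is this certain to deliver the requested figure? No. It exposes an asymmetry, but it cannot remove one or identify the correct orientation.

If both signals agree within batch variability and content mixing confirms fusion, I'll use one calibrated orientation for this condition. If a gap returns in a fresh preparation, my supervisor gets both sets of traces, with neither presented as the extent of fusion.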